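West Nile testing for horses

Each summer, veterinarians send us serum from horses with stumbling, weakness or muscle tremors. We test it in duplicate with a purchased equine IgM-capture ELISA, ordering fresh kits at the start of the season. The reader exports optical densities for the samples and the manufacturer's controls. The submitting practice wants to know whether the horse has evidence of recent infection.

A horse's well turns color when captured IgM holds viral antigen, which holds the detection antibody, which brings in the enzyme. Losing any link leaves the well pale. In kits using streptavidin-enzyme, a control made of biotinylated IgM skips the antigen and detection antibody, so it can pass while every infected horse is missed.

1. Establish what the supplied controls contain, since it is unknown how many kits use surrogates. If necessary, run them with and without antigen and detection antibody. Persistent color reveals a bypass.
2. Screen the season's lot with 8 to 10 known equine sera covering negative, weak and strong reactions, ideally beside a working lot. This catches gross failure before submissions arrive.
3. Put an independently confirmed West Nile IgM-positive horse serum and a negative serum in every run. This is the essential step, because specific IgM needs every reagent. Choose a reliably weak positive, as a strong one can mask deterioration.
4. Release negatives only if that serum reads positive. Otherwise, reject the run and retest with working reagents, whatever the kit controls show.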